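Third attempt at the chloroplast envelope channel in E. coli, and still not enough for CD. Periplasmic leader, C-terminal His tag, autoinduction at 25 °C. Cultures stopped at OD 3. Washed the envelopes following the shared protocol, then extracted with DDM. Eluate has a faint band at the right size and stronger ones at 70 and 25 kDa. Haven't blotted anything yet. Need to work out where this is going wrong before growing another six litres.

My best guess is that little channel reaches the membrane folded. The 70 and 25 kDa bands are probably ArnA and SlyD, which dominate nickel eluates when target is scarce, so even the faint band needs confirming.

I'd grow 50 mL and run an anti-His blot on equivalent amounts of whole cells, low-speed pellet, envelope washes, DDM supernatant and pellet, and flow-through.

Weak whole-cell signal, given the low final OD, would suggest toxicity or incomplete autoinduction, so I'd try Lemo21 with IPTG. Signal in the low-speed pellet suggests aggregation. If it's in the washes, I'd drop them, particularly any sarkosyl step. If it stays in the DDM pellet, I'd try 1% LDAO. If the washes contain sarkosyl, I'd also extract unwashed envelopes, since sarkosyl can make a foreign porin hard to extract and might affect your channel too.

Assuming it's a barrel, my fallback is to remove the leader and refold from inclusion bodies, since CD needs only a few hundred micrograms.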